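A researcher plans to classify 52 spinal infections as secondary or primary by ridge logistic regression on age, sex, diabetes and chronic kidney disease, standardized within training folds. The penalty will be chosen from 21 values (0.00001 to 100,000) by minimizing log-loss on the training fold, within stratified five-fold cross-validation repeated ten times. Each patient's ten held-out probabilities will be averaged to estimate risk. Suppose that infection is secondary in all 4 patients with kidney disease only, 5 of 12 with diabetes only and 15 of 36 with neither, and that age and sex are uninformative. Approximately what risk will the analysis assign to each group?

The observed proportions are 100% for kidney disease and 42% for both other groups. With only four kidney patients, overconfidence is a concern, and ridge shrinkage would normally temper it. Here, however, the penalty is chosen by log-loss on the same data used for fitting. Training loss always favours less shrinkage, so 0.00001, the weakest penalty, will win, leaving an essentially unpenalized model.

Every kidney patient in a training fold has secondary infection, so that coefficient grows very large. A held-out kidney patient then receives a probability near 1, and averaging ten repeats simply reproduces it. Yet four out of four is compatible with a true risk as low as roughly 40%. Choosing the penalty by inner cross-validation would allow real shrinkage. The other groups contain both outcomes, so their estimates stay near their observed proportions, with some scatter from age and sex.

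The analysis will assign roughly 0.42 to diabetes only, 0.42 to neither, and an overconfident 0.99 or more to kidney disease only.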